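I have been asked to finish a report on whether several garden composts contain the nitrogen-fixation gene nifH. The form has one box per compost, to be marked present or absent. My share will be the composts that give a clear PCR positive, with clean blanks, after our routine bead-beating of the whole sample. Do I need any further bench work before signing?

I know that lysing compost whole can cost yield. Freshly added bacteria give more intracellular DNA, on average, when cells are washed off first and then lysed with the solids returned. Labs differ on that gain, so for a quantitative job I would check native 16S against washed compost lysed whole.

Here, though, I only need presence, and all my composts will have clear positives with clean blanks. Extra DNA cannot change those answers. I will keep the routine extraction, mark the gene present and sign.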